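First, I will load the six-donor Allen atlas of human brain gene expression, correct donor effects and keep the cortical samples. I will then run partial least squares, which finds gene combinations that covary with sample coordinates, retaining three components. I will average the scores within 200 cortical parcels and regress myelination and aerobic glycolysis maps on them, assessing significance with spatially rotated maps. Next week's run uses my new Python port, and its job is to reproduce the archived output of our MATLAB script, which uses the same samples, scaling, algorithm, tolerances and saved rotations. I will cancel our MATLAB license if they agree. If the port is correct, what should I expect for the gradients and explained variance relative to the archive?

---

With identical inputs and the same algorithm, what is left that could differ? Standard partial least squares is deterministic, and the saved rotations remove the randomness from the significance test. That leaves rounding, which I can size. Double precision carries about sixteen digits, and sums over roughly 20,000 genes might lose two to four of them. Relative differences should be around one part in a trillion, perhaps somewhat larger after three components. An iterative solver stopping one step earlier could produce a difference near its tolerance, still far below anything visible on a cortical map.

Could those small errors swap or mix components? The error in a direction scales roughly as the perturbation divided by the gap between competing singular values. Even a gap of one percent amplifies it only about a hundredfold. Mixing would need an almost exact tie, which is very improbable in measured expression data.

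What about signs? A component and its negative are equally valid, and numerical libraries can return either. A flip would reverse that component's scores, gene weights and regression coefficients together. Since the two negatives cancel, fitted maps and explained variance would be unchanged. This is only a labeling convention.

Could the rotation test magnify rounding? With, say, 10,000 rotations, neighboring null statistics would typically be separated by something like a hundred-thousandth or more, millions of times the numerical error. The observed statistic should keep its rank. Having only six donors limits how far the biology generalizes, but both programs see the same six, so it cannot cause disagreement.

I would expect, with high confidence, the same three gradients in the same order, apart from possible sign flips, with absolute correlations against the archive of essentially one. Explained variance should match to numerical precision, as should the myelination and glycolysis fits, and the rotation p-values should be the same. Run the port as planned, and if it agrees in this way, it has met your condition for canceling the license.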